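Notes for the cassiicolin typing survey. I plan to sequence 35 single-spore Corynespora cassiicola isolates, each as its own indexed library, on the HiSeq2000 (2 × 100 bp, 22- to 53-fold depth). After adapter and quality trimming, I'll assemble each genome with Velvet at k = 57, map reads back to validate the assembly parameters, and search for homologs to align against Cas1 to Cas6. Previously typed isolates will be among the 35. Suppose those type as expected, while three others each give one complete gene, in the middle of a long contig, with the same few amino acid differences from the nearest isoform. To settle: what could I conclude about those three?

The first question is whether short-read assembly could have manufactured the sequence. Random base errors will not survive as consensus at 22- to 53-fold depth, and they would not produce the same substitutions in three separately assembled libraries. A repeatable artefact would need something systematic, such as two similar gene copies collapsed into a mosaic. That usually leaves broken contigs or branches in the assembly graph, with excess depth and mixed bases when reads are mapped back. Here each isolate gives one complete gene, well inside a long contig, and the gene is only a few hundred bases long, so reads and their mates link much of it directly.

Single-spore cultures of a haploid fungus make mixed alleles unlikely. Low-level index misassignment could not supply a dominant sequence, and the previously typed isolates show that the same pipeline recovers known isoforms correctly. Misassembly is therefore not a credible explanation for this result.

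I can conclude that the three isolates carry a real, shared cassiicolin gene variant encoding a protein distinct from Cas1 to Cas6. I will report its substitutions relative to the nearest isoform, state whether they lie in the signal peptide or the mature peptide, and deposit the sequence. As with any sequence typing, this describes the gene they carry, leaving expression and activity as separate questions. The three should be recorded as a new cassiicolin type, provisionally Cas7.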